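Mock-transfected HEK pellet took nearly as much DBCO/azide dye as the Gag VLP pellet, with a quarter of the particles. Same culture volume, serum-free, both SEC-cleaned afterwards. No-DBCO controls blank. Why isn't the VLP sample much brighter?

Most likely, the dye is mainly on host vesicles present in both pellets. Assuming you used DBCO-NHS, it labels any exposed amine, including those on vesicles and protein aggregates that survive SEC. Gag is hidden inside the envelope, which can label far less than vesicles from the same cells, probably because it offers fewer surface proteins, so extra VLPs may add little signal. Your blank controls only show that labelling needs DBCO.

Alternatively, DBCO or dye may be limiting, capping both samples at the same signal. Label a fourfold dilution of each with unchanged reagent concentrations. If recovered fluorescence barely falls, run buffer alone through the whole procedure. Signal in its particle fractions means reagent aggregates, so switch to sulfo-DBCO-NHS and remove the excess before clicking. If it is blank, titrate the reagents upwards, though any extra dye may still go to vesicles.

To test for host material, run both labelled preps on 6 to 18% iodixanol gradients and measure fluorescence and Gag in each fraction. Vesicles generally stay higher than Gag particles, so matching upper dye peaks with little under the Gag would settle it.

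In that case, gradient-purify before labelling, and harvest at about 48 hours with high viability to limit debris. Label in amine-free buffer at pH 8.3 and compare equal particle numbers. The purified VLPs may well still be dim. If so, co-express Gag-GFP with untagged Gag at about 1:3 for a signal that follows Gag itself.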